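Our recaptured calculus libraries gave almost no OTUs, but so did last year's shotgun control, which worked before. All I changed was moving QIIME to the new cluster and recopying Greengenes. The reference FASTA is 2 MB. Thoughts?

Your Greengenes copy is almost certainly truncated or the wrong file. The usual 13_8 97% reference FASTA is roughly 140 MB, and a broken reference would explain the control failing too.

Run grep -c ">" on it, expecting 99,322 sequences for that release. Check that you haven't picked a low-identity set such as 61_otus.fasta. Recopy the unaligned rep_set/97_otus.fasta and its matching taxonomy, compare checksums, and check your disk quota. Delete any indexes built from the bad copy, and confirm that QIIME points to the new one.

Rerun the control first. If it still fails, compare QIIME versions and parameters with last year's log, especially reverse strand matching. If only the recaptured libraries stay low, and the capture targeted the whole human genome, that can itself lower the fraction of 16S reads assigned to OTUs, so check by sequencing uncaptured aliquots.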